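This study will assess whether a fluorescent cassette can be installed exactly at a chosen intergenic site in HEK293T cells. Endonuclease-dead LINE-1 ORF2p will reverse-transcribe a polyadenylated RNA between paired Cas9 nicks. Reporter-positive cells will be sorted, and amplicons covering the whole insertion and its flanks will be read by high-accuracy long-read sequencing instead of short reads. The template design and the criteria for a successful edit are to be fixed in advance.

Both primer binding sites will be 30 nt. At AAVS1 in these cells, this length gives roughly four indel-free first-strand junction reads in five, compared with about half for sites of 13 and 17 nt, at a similar insertion rate. Sites of 50 nt reduce the rate. Because loci differ, accuracy at our site will be measured directly.

The primary outcomes will be two fractions per independently edited pool: reads free of indels at the first-strand junction, and at the second-strand junction, each divided by all reads covering that junction. Fluorescence or a full-length payload will not count as evidence of exact ends. The two fractions will not be averaged, since a clean second end would mask a poor first one.

Size selection, read filters and scoring windows will retain lengthened and shortened alleles. No overall consensus will replace per-read scoring. Frequent variants will be aligned to the entire RNA, with insertions and deletions reported separately, and payload integrity will be scored from the same reads.

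Persistent errors will prompt a trial of other guides, an unproven remedy, followed by rescoring of both ends. The design will advance if both junctions and the insertion rate meet the project's requirements.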